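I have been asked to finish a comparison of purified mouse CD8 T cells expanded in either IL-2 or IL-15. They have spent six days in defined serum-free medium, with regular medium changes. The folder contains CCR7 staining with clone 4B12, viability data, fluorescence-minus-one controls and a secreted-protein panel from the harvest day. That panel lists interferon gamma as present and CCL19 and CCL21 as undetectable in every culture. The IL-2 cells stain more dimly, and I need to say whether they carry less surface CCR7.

Is there any reason not to take the staining at face value? There would be if one group had come from surroundings rich in chemokine, such as an inflamed node. Bound CCL19 can hinder 4B12 binding while the receptor stays on the surface. In that case I would compare mock-washed aliquots with aliquots briefly stripped in cold acid. Labs disagree about this effect, so I would check it first by loading cells with CCL19 on ice.

These cells, though, left the mouse six days ago, and neither ligand is detectable in either culture condition. I have no source of unequal occupancy, and acid would only add a risk of damage.

I will use the existing files. I will gate live CD8 singlets, subtract each condition's fluorescence-minus-one median from its CCR7 median, and compare cultures paired by donor mouse. If the difference is consistent across donors, I will report lower surface CCR7 after expansion in IL-2.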